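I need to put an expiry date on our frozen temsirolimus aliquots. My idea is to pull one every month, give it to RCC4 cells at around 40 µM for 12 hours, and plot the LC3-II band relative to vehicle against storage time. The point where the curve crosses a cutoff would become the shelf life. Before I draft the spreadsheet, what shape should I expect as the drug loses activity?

My instinct is to draw a curve that starts high and sinks, but I could have that upside down. Active temsirolimus at this dose lowers LC3-II in RCC4 between 9 and 16 hours, probably through faster autophagosome clearance. So I expect fresh drug to sit below vehicle, and fully inactive drug to look like vehicle. A minimum fold increase would make my aliquots look expired on day one.

I need the starting point measured before I pick a cutoff. I'll do at least three runs of freshly dissolved, trusted drug against vehicle, on my 12-hour schedule and without chloroquine. Those will give me the direction and the acceptable range. I shouldn't convert band intensity into percent potency, since a lower effective dose might not even push LC3 the same way.

Each monthly blot also needs phospho-S6 and total S6, again from chloroquine-free cells. If phosphorylation survives, I'll check the dosing and repeat with a second aliquot. I'll set the shelf life at the last month in which LC3-II stays in range and phospho-S6 is lost with total S6 unchanged.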